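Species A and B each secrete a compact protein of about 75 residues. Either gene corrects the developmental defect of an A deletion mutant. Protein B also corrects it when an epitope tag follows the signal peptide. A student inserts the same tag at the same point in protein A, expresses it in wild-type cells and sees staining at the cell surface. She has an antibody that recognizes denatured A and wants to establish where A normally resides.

**1. Which detail would catch a specialist's eye?**

Tagged A has never been tested in the mutant. B's tolerance may depend on terminal packing, charge or processing that A does not share, so tagged A could be entirely inactive. Surface staining cannot exclude this, because delivery does not require activity. No known level of sequence identity guarantees safety.

**2. What should she do before making many lines?**

She should prepare for outright failure by maintaining tagged B and also building A with a shorter tag and with a different insertion site. She should then quantify rescue for each against wild type, mutant and untagged complement, and check size and secretion. If several lines secrete intact fusion but remain defective, she needs another construct, as further lines would make the same protein.

**3. How can she locate A if none of its fusions works?**

She can image functional tagged B as a declared surrogate. She should then fractionate wild-type material and detect untagged A by western blot, with compartment markers and a rupture control, to see whether the locations agree.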